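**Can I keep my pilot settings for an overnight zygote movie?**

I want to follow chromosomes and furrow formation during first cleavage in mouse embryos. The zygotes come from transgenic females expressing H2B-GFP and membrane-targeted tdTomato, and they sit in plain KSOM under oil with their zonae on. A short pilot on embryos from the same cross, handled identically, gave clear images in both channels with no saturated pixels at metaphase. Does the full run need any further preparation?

Use the settings from your pilot and prepare the embryos exactly as you did then. Matching the pilot to the real sample is what makes an exposure trustworthy, and you have already checked the stage when chromatin is brightest.

Extra preparation becomes worthwhile when zygotes are stained by soaking in SPY555-DNA and SPY620-Actin. For those dyes, limited qualitative evidence suggests that dissolving the zona in acid Tyrode's beforehand gives a much stronger signal, and an exposure picked on intact embryos may then be too high.

Your embryos carry fluorescent proteins supplied by the transgenic mother, and your medium contains no dye. There is no uptake step to improve. Taking off the zona would only add acid exposure and leave you with sticky, fragile cells, so keep it on.

Go ahead at 37°C in 5% CO₂, with the same laser power and exposure at every position. As with any overnight movie, keep a few siblings in the incubator and compare their cleavage with that of the imaged embryos to check that the light is tolerated.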